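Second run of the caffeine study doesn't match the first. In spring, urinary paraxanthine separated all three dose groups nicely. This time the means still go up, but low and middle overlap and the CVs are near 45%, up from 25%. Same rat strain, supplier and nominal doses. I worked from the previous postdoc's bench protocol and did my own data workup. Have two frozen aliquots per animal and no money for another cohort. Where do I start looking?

Start with the data workup, since it may have changed and costs nothing to check. Bench protocols often omit the calculations, and the postdoc may have corrected for urine volume or creatinine differently from you. Don't assume corrected values are tighter. With 24-hour collections from uniformly housed rats, multiplying by volume may do little or even add scatter. Short collections or caffeine's diuretic effect could make correction matter more, so compare CVs both ways and check whether volume rises with dose. Keep the aliquots frozen until step 4.

1. Put the spring raw data through your calculations. If those CVs climb toward 45%, compare normalization, body weight correction, dilution factors, curve weighting and exclusions, then process both runs identically. Ask the postdoc for the original spreadsheet if you can.

2. Review the chromatograms and quality controls. Look for drifting internal standard areas, inconsistent integration and low-dose samples near the quantification limit. Paraxanthine can coelute with theophylline, and they share a major MS transition, so check their separation. Reintegration may fix baselines, but coelution needs a shallower gradient.

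3. Compare the animal records. Check collection start and duration, urine volumes, leaking bottles, age, sex and dosing solution preparation. Caffeine clears within hours in rats, so timing matters greatly in short collections. If it was given in water or feed, use measured intake as the dose.

4. If it's still unexplained, thaw one aliquot from about six animals, including high and low results. Run fresh standards and spiked samples, plus any surviving spring urine. Agreement within about 15 to 20%, with good spike recovery, suggests the spread is really in the urine. Otherwise, fix the assay and rerun every animal in one randomized batch. Measure creatinine on the same thaw, across all animals if volumes are missing, and reserve the second aliquot.

If the spread survives all this, you still have a usable result. Analyze both runs together on a log scale with dose, run and their interaction, allowing different variances. A similar slope replicates the dose response even when neighboring groups overlap.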